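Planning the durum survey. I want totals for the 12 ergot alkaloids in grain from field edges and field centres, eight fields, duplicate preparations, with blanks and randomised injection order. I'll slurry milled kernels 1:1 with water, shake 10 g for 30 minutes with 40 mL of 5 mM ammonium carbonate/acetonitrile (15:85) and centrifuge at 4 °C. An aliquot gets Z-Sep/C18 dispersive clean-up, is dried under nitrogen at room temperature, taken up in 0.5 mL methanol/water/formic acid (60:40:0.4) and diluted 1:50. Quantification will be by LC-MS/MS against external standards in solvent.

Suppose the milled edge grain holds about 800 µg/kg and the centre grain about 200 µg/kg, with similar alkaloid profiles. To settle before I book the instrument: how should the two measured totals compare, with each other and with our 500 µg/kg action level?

A misleading outcome here would be edge grain reported below 500 µg/kg despite clean blanks and agreeing duplicates. That would require an overall response below about 63% of the true value, caused by something the solvent standards never experience.

One candidate is loss during extraction, on the sorbent or on redissolving. However, alkaline, acetonitrile-rich solvent keeps these weak bases largely neutral and soluble, and leaves C18 little ability to retain them. Zirconia favours phospholipids and fatty acids. The alkaloids are not volatile, drying is gentle, and acidified aqueous methanol dissolves them well. Some epimerisation may occur, but it largely preserves a total covering both members of each pair. A loss of roughly 10–20% is plausible, whereas nearly 40% across the main alkaloids is unlikely. With similar profiles, proportional losses would also cancel in the ratio.

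The other candidate is ion suppression. Ten grams of slurry contributes 5 g of grain to roughly 45 mL of liquid. Assuming a 5 mL aliquot, the reconstituted extract represents about 1.1 g of grain per mL, which could suppress substantially. The 1:50 dilution reduces this to about 0.02 g per mL, where suppression should be minor. The injected totals would still be roughly 18 and 4 ng/mL, leaving the main components readily measurable.

The edge total should therefore be about four times the centre total, with edge grain clearly above the action level and centre grain well below it. Rough expected readings are 650–800 and 160–200 µg/kg, provided that the calculation uses 5 g of grain per portion. A sample spiked before extraction would document recovery, and the instrument can be booked for the method as planned.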